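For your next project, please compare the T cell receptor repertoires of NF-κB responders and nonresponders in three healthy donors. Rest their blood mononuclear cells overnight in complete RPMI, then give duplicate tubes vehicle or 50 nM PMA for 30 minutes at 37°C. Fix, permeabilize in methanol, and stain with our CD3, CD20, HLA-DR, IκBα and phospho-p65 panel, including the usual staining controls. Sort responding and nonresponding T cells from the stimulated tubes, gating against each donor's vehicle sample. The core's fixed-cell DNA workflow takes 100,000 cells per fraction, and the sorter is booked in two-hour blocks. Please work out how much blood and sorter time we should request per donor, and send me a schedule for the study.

Both requests depend on how rare the nonresponders are. I can expect about a million mononuclear cells per millilitre of blood, 60% of them T cells, and I might lose half in processing. To collect 100,000 cells I want about 150,000 in the gate. At 20% nonresponders, the stimulated tubes need under 3 mL of blood. At 1% they need 50 mL, and at 0.2% they need 250 mL and about seven hours at 5,000 events per second.

I suspect we would be near the rare end. PMA activates protein kinase C directly, bypassing the receptor, and 50 nM should trigger nearly every healthy T cell. The remainder could be largely cells that were dying before fixation, which our panel cannot exclude. More blood would then buy me a repertoire of damaged cells. A lower dose should split the population, although the comparison would then concern activation threshold.

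Other worries seem smaller. PMA can lower surface CD3, but probably not enough in 30 minutes to hide permeabilized T cells. Resynthesis of IκBα should only be starting, and phospho-p65 gives me a second marker. Fixation is already accommodated by the core's workflow.

I'll propose spending week one on an analyser-only titration, using 10 mL per donor and PMA from 0.05 to 50 nM, with a fixable viability dye added before fixation there and in the sorts. I'll keep 50 nM if it leaves at least 10% live nonresponders, and otherwise use the highest dose that does so in all three donors. Provisionally, I'll request a further 30 mL and one two-hour block per donor, covering duplicates and controls. In weeks two and three, each donor will be bled one day and the cells stimulated, stained and sorted the next, with all fractions reaching the core in week four.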